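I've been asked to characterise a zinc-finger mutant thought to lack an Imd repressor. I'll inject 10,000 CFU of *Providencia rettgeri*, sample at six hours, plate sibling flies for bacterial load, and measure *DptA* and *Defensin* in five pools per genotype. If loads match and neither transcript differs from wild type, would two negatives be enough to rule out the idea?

Unequal bacterial growth could distort the comparison, but matching loads would dispose of that.

What bothers me is counting agreement as evidence when both measures could miss the same repressor in this situation. An output may be pressed against its limit, or supported by a second input that the missing restraint never touched. Two tests can then agree because each is blind in its own way.

*DptA* is probably the first sort here, though a ceiling hasn't been demonstrated. *Defensin* can be the second, depending on the repressor, since Toll contributes to it in this infection, even though it relies solely on Imd after *Listeria*. A mutant lacking Pickle, which represses transcription driven by Relish alone, can look normal on both. My two negatives could therefore acquit a real repressor, and would establish only that those transcripts were unchanged.

I need *Attacin D*. Six hours into this infection it depends on Imd alone, and can expose regulator loss that Diptericins miss altogether. I'll make it the deciding measurement, normalised to infected wild type, with unchallenged flies of both genotypes. High *AttD* with normal *Defensin* would suggest a Pickle-like selectivity, which I'd follow up after confirming the phenotype by rescue.

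Other groups don't all find this, so I'll check with *pirk* flies in the same run. Unless their *AttD* exceeds wild type, I'll record a negative as inconclusive and repeat with fewer bacteria.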